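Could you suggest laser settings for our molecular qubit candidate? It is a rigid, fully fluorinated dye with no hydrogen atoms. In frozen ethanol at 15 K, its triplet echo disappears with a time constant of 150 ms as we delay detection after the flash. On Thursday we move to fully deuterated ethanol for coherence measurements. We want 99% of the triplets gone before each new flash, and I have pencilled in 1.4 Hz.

What stands out is that your dye decays at only about 7 s⁻¹ and you are changing the isotopes around it. Frozen solvent can supply roughly 1 s⁻¹ of such a rate, possibly through its C–H vibrations. A hydrogen-free dye may therefore live longer in deuterated ethanol, and 1.4 Hz leaves almost no margin.

Allow for about 210 ms, which is 1.4 times your present value. That allowance is borrowed from sparse evidence on a different material, so make a lifetime measurement Thursday's first job.

Flash at 0.5 Hz and extend the detection delay beyond 1.1 s. Separate the initial loss of polarization from the later decay of the thermalized signal. The latter gives the lifetime τ as long as spin–lattice relaxation is much quicker.

For 99% clearance, use f ≤ 1/(4.6τ), with τ in seconds. This comes to about 1 Hz if the allowance proves right. Finally, repeat at half your chosen rate. If the echo per flash or the fitted lifetime shifts, slow down further.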